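Assays of STAT6 phosphorylation are meant to reveal how strongly a donor's B cells respond to the cytokine IL-13. They capture only the opening minutes. A clipped form of the receptor permits that first signal while damping later gene expression, so some apparent responders never deliver a response.

Dark-adapted fluorescence is similarly used to identify active algae. After long storage, cells may retain a good reading although they pass no detectable current of electrons under light. In each case, selection on a preliminary sign produces a group padded with members that never reach the outcome.

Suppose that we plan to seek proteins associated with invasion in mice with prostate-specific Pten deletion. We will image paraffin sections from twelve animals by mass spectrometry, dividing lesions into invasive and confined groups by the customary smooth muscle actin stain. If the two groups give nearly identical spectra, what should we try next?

Before seeking greater sensitivity, consider how lesions enter the invasive group. Muscle loss is the preliminary sign here, and infiltration is the outcome. In MYC-driven mouse prostate, pre-invasive cribriform lesions frequently lose almost their entire sheath while basal cells survive. Whether Pten lesions do so needs checking. If they do, we could be comparing two largely confined groups and wrongly deciding that invasion has no protein signature.

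Stain adjacent sections for keratin 5 or p63, confirming that benign glands are positive. Keep in the carcinoma group only glands that infiltrate stroma or fat; in MYC mice they must also lack basal staining at two levels, but validate that rule before applying it here, because Pten-deleted tumour cells can themselves express these markers. Count how many lesions change group, and reanalyse the spectra. Treat small stromal buds as a separate group. In MYC mice these arise from cribriform lesions and have milder nuclear changes than prostatic intraepithelial neoplasia, so outline them by their extension into stroma, without requiring conspicuous nucleoli.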